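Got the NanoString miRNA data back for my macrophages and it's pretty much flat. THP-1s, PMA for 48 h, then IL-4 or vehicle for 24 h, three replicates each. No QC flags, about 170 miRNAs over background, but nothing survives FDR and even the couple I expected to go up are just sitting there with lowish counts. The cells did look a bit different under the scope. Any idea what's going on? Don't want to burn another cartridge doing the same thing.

My best bet is a weak IL-4 response. THP-1s polarize only modestly, and PMA drives large miRNA changes of its own that can mask IL-4, especially without a rest period. With 170 miRNAs detected and no flags, the assay probably worked, but a change in shape doesn't prove polarization.

Test your leftover RNA by qPCR for CCL22, TGM2 and CD209, plus your two expected miRNAs. CD206 can be unreliable in THP-1s.

If the markers barely move, fix the culture. Try 10 to 25 ng/ml PMA for 24 to 48 hours, wash, rest for 48 hours, then give fresh human IL-4 at 20 ng/ml, with or without IL-13. Phospho-STAT6 at 30 minutes will confirm signaling.

If the markers are well up, timing and power are likelier. Mature miRNAs change slowly, so compare 24, 48 and 72 hours by qPCR. Three replicates will also miss most 1.5-fold changes, particularly near background. Reanalyze only probes above about 50 counts, pairing by experiment if appropriate, and look for consistent fold changes.

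Run another cartridge only once qPCR shows a miRNA moving, using six independent pairs at the best time point. If your targets stay scarce, stick with qPCR. If they stay flat, try primary monocyte-derived macrophages, since THP-1s often don't reproduce their responses.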